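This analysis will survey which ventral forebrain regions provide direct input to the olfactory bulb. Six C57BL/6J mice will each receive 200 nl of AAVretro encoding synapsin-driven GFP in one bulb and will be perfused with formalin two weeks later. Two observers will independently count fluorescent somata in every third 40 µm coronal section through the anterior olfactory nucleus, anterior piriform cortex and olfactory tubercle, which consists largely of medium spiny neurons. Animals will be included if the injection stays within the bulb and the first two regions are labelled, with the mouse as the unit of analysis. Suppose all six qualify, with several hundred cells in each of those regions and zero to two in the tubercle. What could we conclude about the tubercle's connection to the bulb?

The obvious reading is that the anterior olfactory nucleus and anterior piriform cortex project to the bulb, while the tubercle supplies little or no direct input. Several hundred cells against zero to two, repeated in six mice, is far beyond observer error, and sampling every third section would not miss a sizeable population. An occasional soma could be a rare projecting cell or a neuron from a neighbouring structure.

That reading could be undone if tubercle neurons reached the bulb but failed to take up the virus or express GFP. Expression is little cause for concern, because the synapsin promoter works well in medium spiny neurons and two weeks was evidently enough for nearby cells. Uptake deserves more thought. AAVretro labels cortical projection neurons especially well and some subcortical pathways poorly, so the two positive regions verify the injection and transport without guaranteeing equal sensitivity in the tubercle.

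For this to reverse the answer, however, there would have to be a substantial pathway that almost completely resists this virus and also escapes conventional tracers, which do not depend on viral receptors. Established anatomy points the other way. The tubercle is part of the ventral striatum, its medium spiny neurons project chiefly to the ventral pallidum and related targets, and it is the classic exception among the bulb's main targets in lacking an appreciable return projection. Near-zero labelling is just what that organisation predicts.

We will therefore report the counts for each mouse and conclude that, in agreement with this anatomy, the tubercle provides no appreciable direct input to the injected bulb. We will not claim that no single axon makes the journey. Although it receives input from the bulb, the tubercle does not reciprocate as the anterior olfactory nucleus and piriform cortex do.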